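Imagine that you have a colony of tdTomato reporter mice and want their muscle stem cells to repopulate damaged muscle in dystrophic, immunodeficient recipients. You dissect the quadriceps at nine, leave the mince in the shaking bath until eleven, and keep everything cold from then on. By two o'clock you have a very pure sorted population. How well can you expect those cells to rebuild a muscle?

A freshly sorted stem cell has already reacted to being extracted. Within 40 minutes in that bath, two stress kinases, p38 and JNK, are driving it towards early activation or death. You have lost potency without ever touching a culture dish, and the ice at eleven will not restore it.

So protect the cell from the moment you dissect. Remember this pair: SB202190, ten micromolar, for p38, and SP600125, two and a half micromolar, for JNK. A tenth of each will do when you harvest and wash. Everywhere else, including the tube you sort into, use the whole dose.

Then set your timer for twenty minutes. When it rings, let the chunks fall and rescue the cells above them into ice-cold buffer with both drugs. Only the chunks go back, in fresh digestion mix, for twenty more.

The transplant evidence is still modest, so test a spare aliquot against a vehicle-only preparation. Expect roughly twice as many cells to have divided after two days. Fos will still rise, so do not judge success by that.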